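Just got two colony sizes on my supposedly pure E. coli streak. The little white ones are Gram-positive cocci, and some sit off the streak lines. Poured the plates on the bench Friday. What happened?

Your plates most likely picked up skin or airborne bacteria during pouring or drying. Small white colonies of Gram-positive cocci suggest coagulase-negative staphylococci, and growth off the streak lines points to the plates rather than your E. coli stock.

To check, incubate two or three unopened plates from Friday at 37°C for 48 hours.

- If colonies appear only on the surface, they probably landed while the lids were off. Discard the batch and pour beside a flame or in a clean hood, replacing the lids promptly.
- If colonies also grow within the agar, the medium was contaminated before it set. Check the autoclave run and any supplements added afterwards.
- If the plates stay clean, contamination was sporadic or happened during streaking. Keep the lid low and avoid reaching over the agar.

Meanwhile, restreak from your frozen stock onto a different batch, alongside an uninoculated control. If you have no stock, take a well-isolated large colony through two rounds of streaking and confirm that it contains only Gram-negative rods. Should cocci return only along the streak, purify on MacConkey agar with crystal violet, which suppresses them, and make a new stock.

In future, incubate one plate from each batch before using the rest, and store the others inverted and bagged at 4°C.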